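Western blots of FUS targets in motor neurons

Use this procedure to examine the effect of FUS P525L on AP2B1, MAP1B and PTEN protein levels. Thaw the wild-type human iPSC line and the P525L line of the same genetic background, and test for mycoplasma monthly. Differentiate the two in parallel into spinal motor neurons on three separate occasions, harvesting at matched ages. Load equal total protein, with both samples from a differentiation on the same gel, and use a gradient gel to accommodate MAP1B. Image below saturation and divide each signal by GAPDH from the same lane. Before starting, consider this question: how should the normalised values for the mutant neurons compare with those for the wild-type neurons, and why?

I start with a newly made FUS molecule. Normally transportin recognises its C-terminal localisation signal and carries it into the nucleus. P525L weakens that interaction, so much of the protein lingers in the cytoplasm, where it binds mature mRNAs, particularly their 3′UTRs. AP2B1, MAP1B and PTEN transcripts are also targets of FMRP, which generally restrains translation. If mutant FUS displaces FMRP or draws it away, each message should yield more protein. FUS condensates can also repress translation, so the direction isn't guaranteed, but in unstressed neurons without FUS overexpression I favour relief of repression.

Would that state survive harvesting? A neuron being washed and collected may become stressed and change its translation within minutes, but I am measuring protein pools built up over many hours or days. A prompt, cold lysis should preserve them. GAPDH would have to shift about as much as the targets to explain the result, and with equal total protein loaded, I would see that as a consistent difference in its own band.

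Could I be looking at a clonal quirk? Three differentiations of one pair cannot exclude that. However, the shared background removes the large variation between donors, and parallel, age-matched cultures limit differences in maturity. A quirk would need to move all three proteins appreciably, most plausibly by changing neuronal yield, and nothing here suggests that the lines differentiate differently. An independent or corrected clone would strengthen the attribution to P525L, but the possibility doesn't change my prediction.

I expect the GAPDH-normalised values for AP2B1, MAP1B and PTEN to be higher in P525L neurons, probably modestly and by different amounts, giving mutant-to-wild-type ratios above one within each gel. The likeliest reason is that cytoplasmic FUS weakens FMRP-mediated repression of these shared targets. The procedure is suitable for that comparison, although the blots measure abundance and will not themselves establish the mechanism.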